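When does "no difference" tell us more about the test than about the organism?

Campylobacter bacteria clump and settle with the help of their flagella. In saline, a mutant with partly defective flagella can settle just like its parent. Broth containing a trace of detergent separates them, possibly because weaker adhesion makes the task harder.

Stationary-phase yeast die when given glucose without other nutrients. Certain deletions protect them at the lowest fully lethal dose, yet appear ineffective at the conventional dose, about ten times higher. The excess may kill by routes that bypass those genes.

In both cases, conditions favour the outcome so heavily that unequal strains arrive at it together.

**Exercise**

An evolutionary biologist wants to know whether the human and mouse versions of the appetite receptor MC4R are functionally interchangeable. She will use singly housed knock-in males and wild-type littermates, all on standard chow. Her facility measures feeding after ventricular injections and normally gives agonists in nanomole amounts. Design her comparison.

**Solution**

Her claim would rest on equal outcomes, which an overwhelming input can produce from unequal parts. Nanomole agonist matches the excess glucose, and fully suppressed feeding matches the settled bacteria. Following local custom would overstate how well receptor function is conserved. The bacterial test is made harder by changing the medium, but hers, like the yeast test, needs a smaller dose.

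Human MC4R is less sensitive to α-MSH, the agonist that mice make. In knock-ins, the deficit appears at around 40 pmol and is already hidden at 200 pmol.

She should locate the lowest consistently effective dose in littermates, then compare genotypes at that dose and five times it. Vehicle, 40 and 200 pmol α-MSH are sensible starting conditions. She should analyse baseline-normalized, five-hour intake for a genotype-by-dose interaction. The low dose tests sensitivity, while the high dose checks that the receptor can respond to the same ligand.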